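A cluster of recycling membranes normally sits beside a fibroblast's nucleus. I've been reading that it scatters when the cell expresses a fluorescent probe for the lipid PI3P, because the probe ties up the lipid it marks. The cargo transferrin still leaves on schedule, so the cell seems fine.

What I take from this is that a measuring tool can disable part of a system while the routine health check passes. Now for my own job.

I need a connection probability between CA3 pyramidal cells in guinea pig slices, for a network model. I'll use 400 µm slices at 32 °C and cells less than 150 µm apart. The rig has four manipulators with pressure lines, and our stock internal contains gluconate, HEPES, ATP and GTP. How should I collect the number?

If I simply patch, every synapse I test will have been near my solution first. Internal blown out during the approach corresponds to the lipid probe, transmission to the cluster, and a quiet, stable recording to the reassuring transferrin. Any loss would enter my model as sparse wiring.

In rat CA3, whole-cell recording can mask connections, giving 1% or less against 4–5% with nucleotide-free pipettes or voltage imaging. Spilled ATP and GTP may be responsible. The evidence is thin, and for guinea pigs I have only a suspicion.

I can't patch without a pipette, so I'll vary its contents. I'll interleave stock and ATP/GTP-free internals in separate, matched slices, aiming for about 500 tested directions each. I'll keep pressure low and watch for rundown without nucleotides. Masking should show as a higher rate in the nucleotide-free slices, and I'll blame neither biology nor cut axons until I've looked.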